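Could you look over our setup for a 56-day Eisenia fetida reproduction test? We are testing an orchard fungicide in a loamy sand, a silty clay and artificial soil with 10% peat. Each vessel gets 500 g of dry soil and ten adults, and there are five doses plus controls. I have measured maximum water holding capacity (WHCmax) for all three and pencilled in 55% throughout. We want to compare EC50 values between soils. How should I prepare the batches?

Keep 55% for the artificial soil only, and bring the others to the same matric potential. Expect about −40 hPa, which is pF 1.6 (pF = log10 of suction in hPa). Natural soils can need roughly 65–80% of WHCmax to get there. The guideline's 40–60% suits the artificial mix, but small pores grip water so hard that a fine soil can be around −1,600 hPa at 60%. Such dryness can suppress cocoon production without any fungicide.

1. Pack triplicates of each sieved soil to vessel density, and determine dry bulk density.

2. Saturate them, then use a suction table and pressure plate to obtain equilibrium water contents at several suctions spanning pF 0 to 2.5 or higher.

3. Fit θ = θr + (θs − θr)/[1 + (αh)^n]^(1 − 1/n) by least squares. Here θ is volumetric water content, h is suction, θr and θs are residual and saturated contents, and α and n control shape. An aggregated clay may need two such curves, weighted and summed.

4. Find the artificial soil's suction at 55%, and read the other soils' θ at that suction.

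5. Calculate w = θ × water density/dry bulk density. Each vessel needs 500 g × (w − existing gravimetric content), counting the dosing solution. Report values above 60% as deliberate. If you cannot get curves, start the sand near 70% and the clay near 75%, then adjust by tensiometer.

6. Blend the fungicide into nearly dry soil, fill the vessels, and add the remaining water without stirring, to avoid compaction.

7. Check worm-free vessels after two days, ideally for suction as well as water content. Hold water content within 10% of its target.

Few soils support this target, so confirm that control reproduction is similar across yours. The EC50 values may still differ severalfold, probably through organic carbon and pH.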